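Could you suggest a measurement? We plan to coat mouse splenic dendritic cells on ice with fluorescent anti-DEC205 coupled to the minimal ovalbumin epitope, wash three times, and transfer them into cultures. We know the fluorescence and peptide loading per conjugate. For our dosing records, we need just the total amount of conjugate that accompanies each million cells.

Your antibody has something tethered to it, and such additions can change what an experiment means. A detection tag, for instance, reportedly reverses a yeast mutation's effect on cell division, by an unknown mechanism. Your epitope binds dendritic cells on its own, even on ice, so some signal will be independent of DEC205. A claim about targeting would require peptide competition, and perhaps a genetic antigen fusion.

You need only a total, however. A conjugate held by its peptide enters the culture just as one held by the receptor does, and both belong in the count. Use ordinary quantitative flow cytometry. Measure mean fluorescence after the last wash, subtract unstained background, convert to conjugates per cell with calibration beads, and multiply by a million.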